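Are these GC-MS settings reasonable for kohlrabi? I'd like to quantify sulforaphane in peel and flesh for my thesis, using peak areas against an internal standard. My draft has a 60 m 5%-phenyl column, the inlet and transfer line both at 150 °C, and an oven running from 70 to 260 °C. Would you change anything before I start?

Your oven keeps climbing past 150 °C, which defeats the cool inlet and transfer line. Sulforaphane degrades in a hot column itself, and the lost material shows up as a wide 3-butenyl isothiocyanate hump before the peak. That's established for standards on one system. Expect it with kohlrabi, although your column may lose a different amount. Go from 70 °C to 150 °C at 10 °C/min and sit there for 60 minutes, longer if elution requires. Pair that with a 225 °C inlet and a 20:1 split.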